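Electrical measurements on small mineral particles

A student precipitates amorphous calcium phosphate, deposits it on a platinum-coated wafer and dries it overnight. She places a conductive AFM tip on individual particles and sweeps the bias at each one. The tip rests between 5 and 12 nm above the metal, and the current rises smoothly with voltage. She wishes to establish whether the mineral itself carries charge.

Exceeding tunnelling distance is insufficient evidence, since leakage may produce such curves up to approximately 20 nm. Reported limits are inconsistent, and sometimes much smaller, so each instrument must be checked.

Measure insulating and conducting reference particles over a range of heights, under the sample's exact conditions. Plot the zero-bias slope against h = z(tip in contact) − z(substrate). The cutoff is the height beyond which the insulator shows only noise while the conductor remains high. Interpret sample slopes only above it. Below it, report the current as indistinguishable from leakage and seek thicker, continuous material.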